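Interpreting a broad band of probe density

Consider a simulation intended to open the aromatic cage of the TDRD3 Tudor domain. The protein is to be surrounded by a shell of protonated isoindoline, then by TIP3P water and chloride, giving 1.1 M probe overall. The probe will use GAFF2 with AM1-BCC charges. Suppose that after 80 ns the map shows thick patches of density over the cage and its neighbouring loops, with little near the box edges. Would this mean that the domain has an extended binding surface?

Such a map cannot establish a binding surface until the solvent is shown to be mixed. With these parameters, protonated isoindoline at about 1 M and 300 K fails to spread evenly from a starting layer. Like charges do not guarantee dispersal, and the nominal concentration may describe very little of the box.

The rings probably π-stack strongly enough to outweigh their repulsion, although the shell could instead be dissolving slowly, held by less specific contacts. The remedies differ, so proceed in order.

1. Scatter the unmodified probe and its counterions randomly through a small water box at the working concentration, omitting the protein. Simulate for about 20 ns.
2. Calculate ring-centre radial distribution functions, cluster sizes and angles between ring planes. Lasting groups of parallel rings support stacking, whereas disordered groups suggest other association.
3. If the solution stays mixed, the shell or the protein surface may explain the patches. Rebuild the protein system with dispersed, unmodified probes and inspect its bulk too, since a brief run in a small box can miss clustering.
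4. If either kind of cluster persists, first try a Lennard-Jones dummy atom at the centre of the aromatic ring, with Rmin = 12 Å and ε = 0.0001 kcal/mol. Enter 6 Å in an Amber parameter file, which takes Rmin/2. As a precaution, give the dummy no charge and zero its interactions with all other atom types.
5. Repeat the water-box run with nothing else changed. Isoindoline carrying this dummy distributes evenly, and the paired runs show whether the dummy is responsible in your setup.
6. Restore the protein and confirm mixing again. The modified probe still opens Tudor aromatic cages, but inspect this pocket, as the repulsion could prevent several probes from sharing it.

Set the original map aside, and judge the extent of the binding surface from a run whose equilibrated bulk is even.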